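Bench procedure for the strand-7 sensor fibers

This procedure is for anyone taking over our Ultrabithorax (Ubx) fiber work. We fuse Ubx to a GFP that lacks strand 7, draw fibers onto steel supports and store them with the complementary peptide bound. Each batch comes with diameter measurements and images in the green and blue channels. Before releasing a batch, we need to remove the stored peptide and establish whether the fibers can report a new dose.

Use 1.25 M NaCl both to strip the fibers and to refold the sensor. Low-salt acid looks sensible because it favors peptide repulsion, but neutralization then appears to fasten negative residues at the open pocket to positive Ubx, preventing binding. Salt screens this contact. The useful range is 1.0–1.25 M, as 0.5 M leaves sensors unresponsive and 1.5 M leaves too much glow.

1. Select 10–20 µm fibers made from 10% fusion and 90% plain Ubx. Thin fibers seem to retain less peptide, and dilution limits fluorescent oligomers.
2. Base all four baths on 50 mM Tris and 50 mM NaH2PO4. Each soak lasts 10 minutes.
3. Release the peptide at pH 2.0 in 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol. Detergent helps, but it fails without the salt.
4. Transfer to pH 8.75 with 0.3 M NaCl. The lower concentration here is deliberate.
5. Move to pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. Salt protects the refolding pocket while CHAPS helps remove SDS.
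6. Repeat that bath with 20 mM imidazole to finish washing.
7. Leave fibers overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Withhold peptide from matched fibers to reveal background.
8. Normalize green intensity to diameter and blue dityrosine fluorescence, then to untreated fibers, so that differences in material do not mimic binding.
9. For each new construct, check local surface charges and try 0.5–1.5 M NaCl in 0.25 M increments. Keep the concentration that gives the highest peptide-to-control ratio. Two dark groups call for more salt, while two bright groups call for less salt, thinner fibers or less fusion.

These conditions have little replication and cover only one cycle at high peptide concentration. Test repeated use and lower doses yourself.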